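"Heat spoils the reaction" would be the wrong lesson to draw from tagging accessible DNA in unfixed nuclei. Their promoter signal does fall between 37°C and 55°C, but that of chemically fixed nuclei rises, perhaps because fixation protects them.

"This strain cannot make iron-scavenging molecules" can be equally rash. Some soil bacteria make almost none on succinate and a great deal on glucose, while others do well on succinate. Both errors assume that different materials respond alike to one recipe.

Exercise.

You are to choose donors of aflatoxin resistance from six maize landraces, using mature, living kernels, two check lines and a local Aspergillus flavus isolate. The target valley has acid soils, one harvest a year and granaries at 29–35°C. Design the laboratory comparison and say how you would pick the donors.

Solution. Landraces, like nuclear preparations or bacterial strains, need not respond in parallel when conditions change. Incubation takes the place of the tagging reaction or growth medium, so one temperature could select a donor that protects over only part of the granary's range.

Which part is at risk is a fact about maize. Resistance evident at the usual 31°C can be gone at 35°C, while the fungus goes on making abundant aflatoxin.

Run both temperatures concurrently. Eight entries, two temperatures and three replicates require 48 flasks, each with 10 g of intact kernels at 25% moisture. Measure toxin and spores after five days, and repeat the run. Confirm that the checks separate at 31°C, then pick donors with the lowest worst-temperature toxin means.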